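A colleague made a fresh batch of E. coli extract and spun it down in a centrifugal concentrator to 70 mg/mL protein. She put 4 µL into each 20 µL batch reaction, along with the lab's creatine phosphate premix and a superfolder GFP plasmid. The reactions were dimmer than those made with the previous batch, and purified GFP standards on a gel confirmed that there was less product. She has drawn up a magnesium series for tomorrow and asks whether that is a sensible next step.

Most people would start by retuning magnesium, and here that is the right choice.

There is a case in which it falls short. When final extract protein is well above the usual 10–20 mg/mL, the best nucleoside triphosphate (NTP) concentration rises, and a standard premix can give much less product than it does with dilute extract. Two to three times the usual NTPs can then recover much of the loss.

What counts, however, is the concentration in the assembled reaction. Hers is 70 × 4/20 = 14 mg/mL, which is ordinary. The concentrator only changed the volume she has to pipette. She has no reason to raise NTPs, and high levels would probably inhibit a reaction this dilute.

She should keep the premix and run the series as planned, varying added magnesium in steps of about 2 mM on both sides of her current value. Extract batches commonly differ in their magnesium optimum. She should include the previous batch as a control, then confirm the best setting on another day.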